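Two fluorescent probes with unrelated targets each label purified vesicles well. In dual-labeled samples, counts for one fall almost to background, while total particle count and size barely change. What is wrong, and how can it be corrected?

Most likely one probe is blocking or quenching the other. Even with unrelated targets, both sit within nanometers on the same vesicle. In quenching by energy transfer, the shorter-wavelength dye usually loses.

- If you added them together, stain sequentially. Try an hour with the affected probe before adding the other. MitoLite, for example, should go in before concanavalin A, which can otherwise nearly abolish its signal. The mechanism is uncertain, so test the order for your pair.
- Titrate the surviving probe down two-, five- and tenfold, holding the other constant. This can fix either problem.
- To distinguish them, bleach the surviving dye. If the lost signal returns, it was quenched, so choose more widely separated fluorophores or move one label to the lumen.

Compare single and dual stains in each channel at identical settings, since recovery may be partial. If background rises in the affected channel, free dye is hiding dim particles, so remove it by size exclusion. Failing that, stain separate aliquots, which gives both fractions but not their overlap.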